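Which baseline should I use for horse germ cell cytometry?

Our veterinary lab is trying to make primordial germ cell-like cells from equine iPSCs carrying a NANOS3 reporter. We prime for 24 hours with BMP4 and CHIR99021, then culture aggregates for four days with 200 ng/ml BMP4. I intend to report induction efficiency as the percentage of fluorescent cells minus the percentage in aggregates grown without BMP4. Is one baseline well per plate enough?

Skip the subtraction and give that condition as many wells as any other. Your supposed baseline was primed with BMP4 and a WNT agonist, so it may contain real germ cell-like cells. In some lines primed this way, adding BMP4 to the aggregates actually lowers induction. Your formula could then return a negative efficiency while scoring your best medium as zero.

Establish fluorescence background using undifferentiated cells and equine cells lacking the reporter. Then test aggregate BMP4 at 0, 5, 20, 80 and 200 ng/ml in several independent differentiations. For each dose, report the unsubtracted percentage and the yield, obtained by multiplying the positive fraction by live cells per aggregate. Pick the medium on both measures, even if it contains no BMP4. Verify that the sorted cells have SOX17, TFAP2C, POU5F1 and NANOS3 expression and lowered SOX2.

This caution comes from limited rhinoceros evidence, and only your titration can tell you whether it holds for your horse line. Should zero come out ahead, keep BMP4 in the priming step, since specification still relies on BMP signaling.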